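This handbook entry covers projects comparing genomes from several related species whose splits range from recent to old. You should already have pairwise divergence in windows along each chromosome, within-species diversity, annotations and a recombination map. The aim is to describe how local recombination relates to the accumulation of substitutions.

1. Verify that recombination and gene positions are broadly conserved, because one map must represent every lineage.
2. Inspect divergence along each chromosome. Trimming is justified only if the ends pull upward in deeper comparisons.
3. Always calculate divergence–recombination covariance for the middle half as well as the full length when that upturn appears. This is the decisive step, because fast, highly recombining ends can turn a negative interior relationship into a positive total. Vary the cutoff to establish stability.
4. Fit covariance against split time. The slope is twice the covariance between substitution rate and recombination, whereas correlation has a denominator that changes with time.
5. Examine exon density and GC content, which may explain the trend. Ancestral population size is an unlikely cause if the change dwarfs living species' diversity–recombination covariances.
6. Resample matching blocks across pairs, since shared ancestry makes them dependent.
7. Record both results. Negative interior covariance that deepens over time suggests purifying selection slows substitution where recombination is high, though mutation differences could contribute.
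8. Repeat for each chromosome, because the reversal has not been found consistently.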